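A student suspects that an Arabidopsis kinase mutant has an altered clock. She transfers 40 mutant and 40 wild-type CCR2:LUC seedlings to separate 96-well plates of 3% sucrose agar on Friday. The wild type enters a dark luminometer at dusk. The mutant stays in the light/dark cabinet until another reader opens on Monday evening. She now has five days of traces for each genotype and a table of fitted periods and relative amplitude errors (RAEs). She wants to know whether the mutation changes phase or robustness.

Question 1. If the mutant peaks about three hours later and damps faster, can she attribute this to the mutation?

No. Only the mutant received three additional light/dark cycles in the wells. Although this may seem like harmless recovery time, it can progressively weaken rhythms in subsequent darkness, make periods more variable, and delay phase by roughly an hour for each cycle. The weekend could account for the entire phenotype. The mutant was also older, and no reanalysis can separate these influences from genotype in her design.

Question 2. How should she repeat the experiment?

Above all, she should keep the stay in wells short and equal. She should entrain both genotypes fully on growth plates, transfer them at about six days old late in the light period, and record from that dusk, preferably together. Any later run needs its own later sowing and transfer.

If a future treatment demands cycles in wells, she should first test solvent controls given zero to three cycles, all equally old at recording. She can then choose the shortest workable stay and load enough extra seedlings to cover failures. This also checks the effect locally, which matters because it is known from one laboratory and its cause remains uncertain.

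Question 3. How should she score the new traces, and why is averaging the RAE column insufficient?

That column omits seedlings too weakly rhythmic to fit. She should run FFT nonlinear least squares over the same window of at least three cycles, read phase at the second circadian peak, and use the standard deviation of period for precision. She should then report the percentage of failures and calculate:

inclusive mean RAE = (sum of fitted RAEs + number of failures) / total seedlings.

For illustration, if 30 seedlings averaged 0.40 and ten failed, the score would be (12 + 10)/40 = 0.55, indicating weaker rhythms than 0.40 suggests. Finally, she should inspect all these measures and damping against days in wells before crediting any difference to genotype.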